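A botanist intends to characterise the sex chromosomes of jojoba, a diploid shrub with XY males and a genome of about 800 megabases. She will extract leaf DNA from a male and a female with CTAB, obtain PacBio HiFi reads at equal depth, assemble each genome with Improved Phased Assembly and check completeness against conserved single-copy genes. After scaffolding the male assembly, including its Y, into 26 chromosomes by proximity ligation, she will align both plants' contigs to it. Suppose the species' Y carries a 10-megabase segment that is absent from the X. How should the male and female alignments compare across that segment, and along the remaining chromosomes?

Extraction is the first place a false gap might arise. CTAB and chloroform can leave leaf polysaccharides or phenolics behind, and handling shears DNA, reducing yield and read length. These effects act across the genome, however, and would not selectively remove ten contiguous megabases. Equal HiFi depth and good gene completeness make a loss of that size unlikely.

Sampling one plant per sex means that individual insertions and deletions will also appear. These should mostly be far smaller than 10 megabases, and since the segment is Y-specific by assumption, no XX female will carry it. Further plants would matter for establishing sex linkage of an unknown segment, but do not alter this prediction.

Repeats within the segment may attract female contigs from elsewhere. Such matches should be short or ambiguous and largely disappear on filtering for long, unique alignments.

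Male contigs should therefore cover the segment essentially throughout, while female contigs leave a gap of about 10 megabases, with scattered repeat matches. Female X contigs should align in the shared flanking regions, less cleanly where X and Y have diverged. Along the other 25 chromosomes, both plants should align nearly continuously, apart from small structural differences and difficult repeats, with the male matching its own assembly slightly better.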